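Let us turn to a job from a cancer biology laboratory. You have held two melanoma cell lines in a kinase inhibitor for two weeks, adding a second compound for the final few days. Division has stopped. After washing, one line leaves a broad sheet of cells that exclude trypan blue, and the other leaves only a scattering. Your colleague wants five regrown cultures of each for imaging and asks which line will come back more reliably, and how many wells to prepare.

Most of you would back the broad sheet. But trypan blue tells you only whether a membrane is intact. An arrested cell can remain intact for weeks and never divide again, even when the inhibitor itself washes off. Meanwhile, a few competent cells in that nearly empty well can fill it. The stain may put these lines in exactly the wrong order, so we have to measure how often cultures come back.

First, set up independent pilot cultures for every line, dose and schedule you intend to use. Include controls given only the first drug. Giving the compounds together counts as a separate schedule, because similar staining can conceal different recovery.

Second, wash the cultures and record absolute viable counts. A percentage of each line's own control hides differences in baseline survival.

Third, fix a deadline, say four weeks, and inspect weekly for multiplying cells. Make sure the controls regrow and that each positive culture survives passage.

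Fourth, divide the number regrown by the number started. Call that p, and put a binomial interval around it. This is the quantity on which you compare the lines. You cannot borrow it from another cell type or drug, and a small pilot will give you only a rough value.

Fifth, choose the smallest n for which P[Binomial(n, p) ≥ 5] reaches the confidence you want. Suppose, for the arithmetic, that p is one half. Ten wells sounds right, but ten delivers at least five recoveries only about 62% of the time. For 90% confidence, you need fourteen. Repeat the calculation at the low end of your interval to see your risk.

Finally, keep feeding the negative wells after the deadline, since some may be slow. Write "no regrowth by day 28" in your notebook, because you have not shown that every cell is dead.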